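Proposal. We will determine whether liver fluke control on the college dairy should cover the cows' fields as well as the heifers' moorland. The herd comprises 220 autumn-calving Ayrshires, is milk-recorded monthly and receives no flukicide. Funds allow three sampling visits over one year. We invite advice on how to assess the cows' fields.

Review. Every member of your second group once belonged to the first, so their exposures are not separate. Anything durable acquired early will appear in both groups and suggest two sources where there may be one. Moorland infection could therefore prompt needless restrictions on the cows' fields.

Even a mostly positive adult herd would not settle the question. Many untreated cows apparently retain antibodies for years after heifer infection, probably because some flukes survive.

Make the first visit before turnout, collecting numerical ELISA values from second-season heifers, first-lactation cows and the oldest cows, with faecal tests on the cows. Waning antibodies and scant eggs suggest persistence, while high antibodies and several shedders among old cows suggest reinfection. Rebleed the negative cows at housing, and test their faeces in late winter. Extend control to their fields if they convert and dry-period exposure is excluded.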